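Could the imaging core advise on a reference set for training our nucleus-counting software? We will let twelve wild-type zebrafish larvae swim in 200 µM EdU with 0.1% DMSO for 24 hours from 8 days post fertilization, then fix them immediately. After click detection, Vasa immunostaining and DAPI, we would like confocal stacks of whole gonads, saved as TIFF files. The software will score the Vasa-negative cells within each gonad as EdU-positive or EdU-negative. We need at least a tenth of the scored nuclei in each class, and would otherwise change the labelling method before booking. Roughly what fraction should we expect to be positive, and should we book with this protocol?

The fraction labelled will be the share of somatic gonadal cells that pass through S phase during the exposure, together with their daughters. At 8 to 9 days post fertilization the gonad is small and its somatic population is expanding. If half to three quarters of these cells are cycling, with cycle times of one to two days, cumulative labelling over 24 hours should mark roughly a third to two thirds. These inputs are estimates, but they place the expectation well inside the required 10% to 90%.

The assumption most easily taken on trust is that the gonad is already growing and receiving label. It lies deep in the body, the yolk is exhausted, and a poorly nourished larva can sharply reduce proliferation. However, EdU is a small nucleoside, the larvae have functioning guts and circulation, and 200 µM for a whole day allows ample opportunity for uptake. Even a population doubling only every five days would yield more than a tenth labelled nuclei. Normally reared larvae would have to be nearly quiescent to miss the lower limit.

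Saturation is the opposite possibility, but it would require almost every somatic cell to replicate within one day, which is unlikely in a tissue beginning to differentiate. EdU toxicity could slow subsequent divisions, although the affected cells would already be labelled, and immediate fixation leaves no chase in which signal could be diluted.

Detection presents no unusual obstacle. Click reagents penetrate permeabilised tissue readily, performing the reaction before Vasa staining is conventional, and the gonad is thin enough for confocal sectioning. Twelve larvae should supply hundreds of somatic nuclei or more, so an occasional weakly labelled animal would not empty either class.

Expect roughly 45% of the Vasa-negative nuclei to be EdU-positive, with a plausible range of 25% to 70%. The exact figure is uncertain, but both classes are very likely to exceed one tenth. Book the imaging with the protocol as written.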